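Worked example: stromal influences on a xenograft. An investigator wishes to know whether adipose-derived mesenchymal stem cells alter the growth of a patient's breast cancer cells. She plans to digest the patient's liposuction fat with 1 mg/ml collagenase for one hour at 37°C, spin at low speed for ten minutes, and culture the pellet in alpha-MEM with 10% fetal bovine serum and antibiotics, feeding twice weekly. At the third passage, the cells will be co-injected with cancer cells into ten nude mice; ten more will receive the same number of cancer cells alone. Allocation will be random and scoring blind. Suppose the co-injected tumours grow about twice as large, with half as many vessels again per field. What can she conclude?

I first want to know what is actually in the syringe. The collagenase pellet is a mixture of stromal cells, blood cells, macrophages, endothelial cells and their progenitors, and some of these could promote vessel growth. But most blood cells are washed away at feeding, macrophages barely multiply, and endothelial cells compete poorly on plain plastic in alpha-MEM without their growth supplements. After three passages I would expect stromal cells to dominate, with contaminants at roughly a few percent or less. That remnant would need extraordinary potency to double tumour size, while the majority population is already well equipped to secrete VEGF and other growth factors. I think it an unlikely explanation, and routine CD45 and CD31 staining would document the purity.

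Could the extra cells simply supply the extra bulk? A million cells occupy only a few cubic millimetres, whereas established xenografts usually reach hundreds. The stromal cells would have to expand enormously to account for the difference, and untransformed ones generally dwindle after injection. Bulk would also not readily explain more vessels per field.

I also wonder whether the vessels cause the growth. Their higher density fits an angiogenic effect, but the stromal cells could also improve early cancer cell survival or stimulate proliferation directly. The design cannot separate these routes. That limits the mechanistic claim while leaving the comparison between groups intact.

She can conclude that this patient's cultured adipose-derived stromal cells, when co-injected, promote the growth of her breast cancer xenografts in nude mice, roughly doubling size and raising vessel density by about half. Increased angiogenesis is a plausible contributor. She has not shown that the effect is unique to stem cells, as opposed to fibroblasts generally, or that fat grafting would have the same effect in patients.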